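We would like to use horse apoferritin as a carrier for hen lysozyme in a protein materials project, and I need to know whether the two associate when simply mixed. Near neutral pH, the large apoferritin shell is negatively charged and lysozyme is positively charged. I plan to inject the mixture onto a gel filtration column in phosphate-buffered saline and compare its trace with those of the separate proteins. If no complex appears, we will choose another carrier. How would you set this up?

Add a nearly salt-free run before rejecting the carrier. Salt weakens attraction between opposite charges, and the tolerance can be tiny. Adenovirus C5 hexon and human lactoferrin stay together on a column at 5 mM NaCl but largely part at 10 mM. That limit is known for one pair, so you need to find out how yours behaves.

1. Dialyze a portion of each protein into 20 mM HEPES, 5 mM NaCl, pH 7.2. Don't just leave the NaCl out of your phosphate buffer. At this pH, 20 mM phosphate contributes over 40 mM ionic strength, against about 7 mM for the HEPES.
2. Mix with lysozyme in twofold molar excess over apoferritin shells and leave for five minutes on ice. Count the ions in every addition, since 3% of a 150 mM NaCl stock nearly doubles the NaCl.
3. Check for precipitation. If the proteins aggregate without salt, this method is unsuitable.
4. Run on Superose 6 Increase in the same buffer. Also run the mixture in your usual saline, and each protein alone in both buffers.
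5. Examine fractions by SDS-PAGE. Binding means that lysozyme elutes with apoferritin, at a position where it is absent when run alone. Never score a vanished lysozyme peak as binding, because a free basic protein can stick to the resin at low salt.
6. Look for unbound lysozyme in a high-salt wash, and re-equilibrate before the next injection.

If the proteins co-elute in both buffers, keep your saline. If they co-elute in neither, test binding in solution before dropping apoferritin. If they co-elute only at 5 mM, raise NaCl in small steps to find the limit, and confirm without resin, for example by native mass spectrometry at similarly low salt. The attraction could still be nonspecific and may not hold in physiological fluids. In that case, pursue the carrier only for uses below the salt limit you measured.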